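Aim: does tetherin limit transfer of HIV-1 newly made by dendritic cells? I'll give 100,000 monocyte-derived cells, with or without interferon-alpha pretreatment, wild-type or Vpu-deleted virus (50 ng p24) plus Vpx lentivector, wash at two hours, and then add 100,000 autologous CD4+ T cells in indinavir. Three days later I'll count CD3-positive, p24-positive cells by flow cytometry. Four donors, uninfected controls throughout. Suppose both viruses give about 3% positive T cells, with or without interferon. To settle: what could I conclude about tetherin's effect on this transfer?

The first thing to trace is which virus can infect your T cells. Adding indinavir to a coculture is a standard way to measure single-round transfer of captured virus. It works because the inoculum is already mature, so a protease inhibitor leaves it infectious while blocking spread by its progeny. It also suits donor cells that have already accumulated mature particles. Your dendritic cells, two hours after exposure, have made none. Even with Vpx, production takes roughly a day or more, so everything they make will bud in indinavir and be immature and noninfectious.

Could enough inoculum survive washing to explain the signal? Dendritic cells retain virions on their surface and in surface-connected pockets, and pass them efficiently to T cells within hours. With 50 ng p24 and immediate coculture, a few percent infected T cells is plausible. Uninfected controls cannot reveal this route. Uptake of immature particles, or dendritic cell and T cell doublets, could add some p24 signal, but neither represents productive transfer.

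Tetherin retains virions as they bud from the producing cell, and Vpu counteracts it there. Captured inoculum never buds from the dendritic cell, so similar results for the two viruses are expected whether or not tetherin restricts new virus.

You could therefore conclude nothing about tetherin's effect on transfer of newly made virus. The 3% most likely reflects trans-infection by the inoculum. Instead, culture the exposed dendritic cells for two to three days without indinavir, wash, and then add T cells, adding indinavir only after a defined transfer window. Include dendritic cells kept in indinavir from the start to measure residual inoculum transfer. Measure dendritic cell p24 and surface tetherin too, and consider adding interferon after infection is established, since pretreatment can block infection itself. Tetherin knockdown would then test whether any Vpu-dependent difference is due to tetherin.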